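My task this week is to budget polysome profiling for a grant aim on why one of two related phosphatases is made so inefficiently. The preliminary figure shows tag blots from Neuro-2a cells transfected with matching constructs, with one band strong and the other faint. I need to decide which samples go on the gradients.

Before pricing gradients, I need to know whether this difference survives a change of vector. Matching constructs offer no guarantee, since one backbone can hamper related coding sequences to very different degrees. My first budget item is therefore subcloning both phosphatases behind another vector's 5′ untranslated region, without altering tags or Kozak sequences. Repeated parallel blots of old and new constructs, normalized to loading, will give me a faint-to-strong ratio per vector. Convergence would undercut our claim of inherently inefficient production. A lasting gap would make translation worth investigating.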